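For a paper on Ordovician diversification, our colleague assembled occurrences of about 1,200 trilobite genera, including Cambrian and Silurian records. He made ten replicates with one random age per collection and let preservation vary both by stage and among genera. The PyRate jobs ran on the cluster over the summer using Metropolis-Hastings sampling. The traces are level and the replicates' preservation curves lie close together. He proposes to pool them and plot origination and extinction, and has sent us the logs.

His plan is sound. A large marine genus dataset with Gamma preservation heterogeneity (-mG) does bring a known difficulty to mind. When origination and extinction times are drawn by Gibbs sampling, adding -mG can leave individual chains looking stable even though their preservation rates are far apart. Such analyses should normally omit the option.

These jobs used Metropolis-Hastings throughout, so that pairing never arose. He could afford the slower sampler, and a dataset that converges under it need not lose -mG. He should finish in the ordinary way.

1. He should record the support for his time-varying preservation model from -PPmodeltest, together with the stage boundaries and prior settings. The older and younger records already limit edge effects, and the shared collection ages are appropriate.
2. He should remove the burn-in, starting with 10% and confirming from the traces that this covers the initial climb.
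3. He should check that every effective sample size exceeds 200 and extend any run that falls short, as with any Bayesian analysis of this kind.
4. He should save the stage-by-stage overlay of preservation rates for the supplement. It documents agreement among runs, which no single trace can show.
5. He should combine the retained samples from all ten replicates, so that the credible intervals include uncertainty in collection ages.
6. He should plot origination and extinction directly from the PyRate output. Passing mean times to LiteRate is a way to recover resolution lost through Gibbs sampling, and he has no such loss to recover.
7. He should state that preservation varied through time and among genera, and give the sampler, chain lengths and burn-in.

There is no reason to request new runs with a simpler model. Trilobite genera plausibly differed in their chances of being preserved and collected, and his analysis properly allows for that.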